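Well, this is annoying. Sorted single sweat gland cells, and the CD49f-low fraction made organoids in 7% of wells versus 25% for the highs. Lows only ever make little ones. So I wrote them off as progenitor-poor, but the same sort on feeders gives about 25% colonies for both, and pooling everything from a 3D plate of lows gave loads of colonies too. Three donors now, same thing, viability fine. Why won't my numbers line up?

Most likely your organoid count misses progenitors that make small clones. The lows seem to have just as many colony-forming cells, but many may stay below your scoring cutoff in the gel, then expand on feeders. With three donors agreeing, I'd drop the progenitor-poor label.

It isn't proven yet, since the pooled colonies could all come from the few organoids that did form. To check, confirm single cells on day 1, record sizes at the endpoint without fixing, then dissociate and replate wells of both fractions individually onto feeders, including apparently empty ones. Plate small or invisible clones entirely and dilute large ones. Colonies from wells scored negative would show that you're undercounting, though a lone colony could be an undivided founder, so see whether requiring several changes the picture. Colonies only from organoid-positive wells would suggest the others died or lost their potential in the gel.

Report frequency (colony-yielding wells over wells assayed) separately from output per clone (colonies divided by the fraction plated), as your fractions may differ only in output. Until then, call the 7% and 25% visible organoid formation, and report your direct colony counts separately.

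As for why the lows stay small, CD49f is integrin alpha 6, a laminin receptor, so a weaker response to the matrix is plausible. They may also be luminal cells that need support from basal or myoepithelial neighbours. Try lows in 3D with feeder-conditioned medium or feeders across an insert, and with the feeder medium alone, since the recipe could be the difference. Rescue would point to missing soluble factors, and if none works, try direct co-culture.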